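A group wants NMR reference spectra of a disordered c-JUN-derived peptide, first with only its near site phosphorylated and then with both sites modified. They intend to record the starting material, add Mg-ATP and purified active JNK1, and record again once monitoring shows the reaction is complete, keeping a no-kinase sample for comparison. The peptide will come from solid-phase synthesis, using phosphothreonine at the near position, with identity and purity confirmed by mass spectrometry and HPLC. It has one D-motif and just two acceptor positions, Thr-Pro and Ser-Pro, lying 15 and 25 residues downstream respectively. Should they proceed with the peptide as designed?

The peptide begins with its near phosphate already installed, so the first spectrum does not depend on stopping a kinase at just the right moment. Synthesis could leave deletion products, unphosphorylated chains or material that has lost phosphate by elimination, but these differ in mass and are what the planned mass spectrometry and HPLC should reveal. Once dissolved, phosphothreonine is stable under ordinary NMR conditions, and purified JNK1 gives little reason to expect phosphatase or protease activity.

The peptide next binds the kinase through its D-motif. A site too close to that motif might struggle to reach the active site, but the remaining Ser-Pro lies 25 residues downstream on a flexible chain, which gives ample reach. JNK1 is proline directed and needs no particular priming residue, so having threonine at the near position is no obstacle. The existing phosphate might alter the rate at the serine, but they will record when monitoring shows completion, so a slower reaction would only mean a longer wait. With just two acceptors and one already occupied, there is only one expected product, and excess ATP makes appreciable reversal unlikely.

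That product then has to be visible in the spectrum. Some could remain docked on JNK1 and give broadened signals, but catalytic amounts of enzyme can hold only a small fraction of peptide at NMR concentrations. Magnesium and nucleotide can shift the resonances of phosphorylated residues, and the no-kinase sample provides the comparison for separating those effects from the second phosphorylation. Normal buffering handles the acid released. Minor peaks from cis proline may appear, but these would be real conformers of the peptide and belong in a reference spectrum.

The route therefore runs from a defined singly phosphorylated species to a defined doubly phosphorylated one, with no likely diversion that the existing plan would miss. Since they want spectra of those two states, and are not inferring the natural order or rates of modification, they should proceed with the peptide as designed.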